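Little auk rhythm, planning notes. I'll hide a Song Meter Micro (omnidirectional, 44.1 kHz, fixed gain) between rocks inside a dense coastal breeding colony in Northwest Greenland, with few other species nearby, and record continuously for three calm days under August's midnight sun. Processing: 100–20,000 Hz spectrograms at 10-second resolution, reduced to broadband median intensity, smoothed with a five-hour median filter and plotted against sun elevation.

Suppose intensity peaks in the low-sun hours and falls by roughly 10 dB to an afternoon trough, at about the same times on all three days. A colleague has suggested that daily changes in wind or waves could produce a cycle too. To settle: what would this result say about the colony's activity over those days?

I first need to know what sets the median sound level. Inside a dense colony with few other species, calls and wingbeats from nearby auks should dominate. Fixed gain keeps the hours comparable, and a five-hour median removes brief events such as rockfalls or a gull-triggered flight. A 10 dB fall is a sustained, roughly tenfold drop in acoustic power.

Could wind or waves do that? Coastal winds can follow the sun, and a band starting at 100 Hz admits some of their noise. But they would have to outweigh birds only metres away for hours, on three calm days, at a microphone sheltered between rocks. A sea breeze would also tend to peak in the afternoon, when my recording is quietest. Downslope winds could have the right timing, but winds that loud would hardly count as calm. Tidal noise would generally have a twice-daily component and drift by about 50 minutes a day. None of these seems likely, and listening to a few peak and trough excerpts would readily confirm that the changing sound is birds.

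I also wonder how directly loudness reflects activity. More birds being present, each bird calling more, and more flights overhead would all raise it, and one microphone cannot cleanly separate them. That limits the detail, since tenfold power need not mean tenfold numbers, but all three are activity at the colony.

I would therefore read this as a real daily rhythm in the colony's acoustic activity over those three days, highest when the sun is low and lowest in the afternoon, despite continuous daylight. It probably reflects attendance, with more birds away feeding during the quiet hours. The smoothing makes the peak times approximate, and the match with sun elevation does not by itself establish what drives the rhythm.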